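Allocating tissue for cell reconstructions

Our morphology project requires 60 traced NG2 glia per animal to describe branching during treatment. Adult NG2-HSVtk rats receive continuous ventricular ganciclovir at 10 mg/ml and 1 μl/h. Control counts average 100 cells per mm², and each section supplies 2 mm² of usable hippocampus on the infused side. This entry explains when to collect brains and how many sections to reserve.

1. Work out the dose, because it sets the pace. Here, 10 mg/ml × 1 μl/h × 24 h delivers 240 μg each day.

2. Assume that about 15% of cells last one day and under 1% last two. Resting division rates would promise plenty of material, but glia that divide to replace dead neighbors probably become the next casualties, until hardly any remain.

3. Calculate sections as cells required ÷ (control density × surviving fraction × area). Day one needs 60 ÷ (100 × 0.15 × 2) = 2 sections. Day two needs more than 30, and some animals may never supply enough cells.

4. Collect at or before 24 hours, and cut spares, because early loss is uneven.

5. Trace only cells with both NG2 and Olig2, to exclude pericytes and fragments. Interpret their shapes cautiously, since inflammation begins within a day.

6. Check the yield in pilot brains before booking the cohort. Laboratories disagree on how complete ablation is, so substitute your own fractions once you have them.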